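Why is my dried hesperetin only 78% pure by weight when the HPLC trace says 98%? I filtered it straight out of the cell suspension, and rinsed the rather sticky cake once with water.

The missing 22% is most likely cell material, with some medium salts and water. Filtering straight from the suspension traps cells in the cake, which explains the stickiness, and one water rinse won't remove them. HPLC area purity counts only what dissolves, elutes and absorbs at your wavelength, so 98% by area and 78% by weight can both be right.

To check, stir 100 mg of the solid in 10 mL of acetone, spin it down, then wash, dry and weigh the residue. Around 20 mg would account for the gap as biomass and salts. If little remains, dry another portion to constant weight under vacuum at 50 to 60 °C, since sticky cakes hold water stubbornly. If neither explains it, suspect soluble material with little UV absorbance, such as antifoam or sugars, which proton NMR should reveal. Also make sure that your assay sample and standard dissolve fully in methanol or DMSO before dilution, because undissolved hesperetin gives a low result.

To clean up the batch, extract it with acetone or warm ethanol, starting at about 30 to 50 mL per gram. Filter through Celite or centrifuge, and re-extract the residue until HPLC shows little product coming out. Concentrate the clear extract, slowly add three to four volumes of water and chill. Collect the solid, wash it twice with cold water and dry to constant weight. Keep everything neutral or slightly acidic, because hesperetin dissolves in alkali, and save the mother liquor until you have checked recovery. If the assay is still low, recrystallise from aqueous ethanol, adding a heptane wash of the dry solid if it seems greasy.

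Next time, centrifuge the cells and product together and extract that pellet directly, which avoids the sticky filtration. If you made it from hesperidin, consider extracting with ethyl acetate, which leaves most of any remaining glycoside behind too.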